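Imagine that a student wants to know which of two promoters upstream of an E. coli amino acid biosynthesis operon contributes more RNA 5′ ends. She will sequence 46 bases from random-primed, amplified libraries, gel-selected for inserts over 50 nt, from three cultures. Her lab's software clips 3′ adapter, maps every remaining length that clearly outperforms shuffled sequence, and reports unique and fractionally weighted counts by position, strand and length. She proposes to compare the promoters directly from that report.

The key step is to clip adapter before mapping while keeping the short inserts that map reliably. Her software already does this, so she can go ahead.

**Question 1. When would a comparison like hers be misleading, and why is hers sound?**

It would mislead if untrimmed reads had to match the genome from first base to last. Gel-selected libraries of this type can hold many inserts shorter than the read. Their reads end in adapter and fail such a match, so a promoter yielding mostly short inserts would be undercounted against its neighbor. In her workflow, the adapter is gone before the aligner sees the read. Clipping the 3′ end leaves the 5′ coordinate intact, and the read is credited to the right start.

**Question 2. Does she need another mapping pass or a new length filter?**

She needs neither. Shortening unmatched reads one base at a time is another way to recover the same kind of 5′ ends, and it has no demonstrated advantage over trimming. Very short sequences do match by chance, but the software's comparison with shuffled sequence already excludes the unreliable lengths. The report also keeps lengths apart, so any difference between the promoters' insert lengths stays visible.

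**Question 3. How should she turn the report into an answer?**

First, she selects the rows on the operon's strand within an equally wide window around each start. Second, she takes the unique counts for both promoters at each reported length and displays them side by side with their totals. Third, she divides one promoter's total by the other's within each culture. Both totals come from the same library, so sequencing depth cancels. Finally, she reports the three ratios and their spread, and concludes that a promoter with consistently higher counts contributes more of the observed 5′ ends.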